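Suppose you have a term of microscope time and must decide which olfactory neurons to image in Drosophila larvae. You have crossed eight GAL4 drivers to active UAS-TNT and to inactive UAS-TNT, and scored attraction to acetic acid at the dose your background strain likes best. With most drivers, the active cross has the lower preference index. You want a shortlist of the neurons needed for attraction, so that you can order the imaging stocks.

Before you order anything, ask what those low-scoring crosses share. They all have a parent from the active TNT stock, and that stock can apparently weaken attraction with no driver at all. Your shortlist could be one stock's defect counted over and over. Inactive TNT cannot mimic a leak of active protein, backcrossing keeps the insertion, and the best dose for wild type offers no guarantee.

So cross both TNT lines to your background strain. Test those larvae and the inactive driver crosses over several concentrations, and fix the lowest at which all are strongly and similarly attracted. Then rerun the candidates alongside these controls.

For each driver, take the active-minus-inactive difference in preference and subtract the same difference without a driver. Put a confidence interval on it. A driver earns microscope time only if its silenced larvae fall significantly below both its inactive cross and active TNT alone, and that verdict holds only at the tested dose.

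Evidence for this artifact is limited to one odorant and assay, so let your pilot tell you whether acetic acid is affected.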